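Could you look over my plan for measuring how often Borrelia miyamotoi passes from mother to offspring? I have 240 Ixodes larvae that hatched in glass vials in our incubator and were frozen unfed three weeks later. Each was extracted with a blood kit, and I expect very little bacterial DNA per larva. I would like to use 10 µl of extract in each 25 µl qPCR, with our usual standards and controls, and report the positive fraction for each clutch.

Your extracts come from larvae that went straight from egg to vial to freezer. That history matters, because ticks removed from hosts, even flat ones, can yield extracts that silence a qPCR target completely. Those call for about 2 µl of template, validated by counting spike failures. Your larvae never attached to anything, so go ahead with 10 µl, which helps detect scarce DNA, and report each clutch as planned. Experience with inhibition varies between laboratories, so confirm that your routine spiked control amplifies in larval extract.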